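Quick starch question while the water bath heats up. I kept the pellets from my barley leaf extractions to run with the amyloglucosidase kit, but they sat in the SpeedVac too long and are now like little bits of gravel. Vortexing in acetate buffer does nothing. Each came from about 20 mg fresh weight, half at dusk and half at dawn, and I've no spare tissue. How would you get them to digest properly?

Grind them, then gelatinise them with heat before adding any enzyme. The starch is still there, but the enzymes can't reach it. Add one or two 3 mm steel beads to each dry pellet and mill at 25 to 30 Hz for one to two minutes. Without a mill, soak each in 100 µL of water for 10 minutes in the hot bath and crush it with a micropestle. Stay in the original tube, and rinse the pestle into it.

Bring each to about 0.5 mL with water and heat at 95 to 100°C for 15 to 30 minutes with the caps secured, vortexing a few times. Cool, add acetate buffer, and digest with both alpha-amylase and amyloglucosidase at the kit's pH and temperatures. If your kit uses thermostable alpha-amylase, include it in its recommended buffer during the boiling step. Mix during digestion and allow extra time, about one to two hours for a 50°C amyloglucosidase step. Fluffy cell wall material will remain, but there should be no hard grains.

If grit survives, use alkali before digestion. Shake the ground pellet in 100 to 200 µL of cold 2 M KOH for 20 to 30 minutes, then bring it to the kit's pH with acetic acid or strong acetate buffer. Check with pH paper, because ordinary assay buffer won't neutralise that much base. Hot DMSO is a good alternative if your kit gives a protocol for it.

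With no spare tissue, try one dusk pellet first, then treat dawn and dusk samples identically, alongside a starch control and reagent blank. Keep volumes small, since dawn barley may contain very little starch, and dilute the dusk digests if needed. Save the residues, then wash and redigest a couple of the dusk ones. If they release more than about 5% extra glucose, redigest the whole set and add the two yields.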